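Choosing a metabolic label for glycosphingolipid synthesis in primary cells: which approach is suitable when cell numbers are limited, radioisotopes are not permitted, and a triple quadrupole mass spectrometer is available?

Use 13C6-galactose with targeted LC-MS/MS. It labels the sugar headgroups and suits small samples. Start with roughly 100,000 to 500,000 cells in regular growth medium (for fibroblasts, 25 mM glucose with 2.5 mM tracer), sampling at 6 and 24 hours alongside an unlabeled control. Cutting glucose to limit tracer dilution can reduce labeling, probably by slowing synthesis. Cell types may differ, so if yours need about 5 mM glucose, check the signal in a pilot well.

For d18:1 HexCer and LacCer, monitor unlabeled and M+6 precursors, plus M+12 for LacCer, all with the m/z 264.3 product. Label can also enter glucose residues by epimerization, so M+12 may dominate. Add an internal standard whose mass avoids these channels, and concentrate on C16:0, C24:0 and C24:1 for sensitivity.

Choose labeled serine or palmitate instead if you specifically want de novo backbone synthesis, since galactose also labels lipids built from recycled ceramide.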